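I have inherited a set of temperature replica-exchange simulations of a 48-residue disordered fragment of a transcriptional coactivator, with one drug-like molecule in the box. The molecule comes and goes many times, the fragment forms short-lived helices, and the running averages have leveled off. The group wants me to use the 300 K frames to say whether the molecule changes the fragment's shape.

What is my reference? The unbound frames are tempting, but they can be about 1 Å more expanded than the ligand-free protein despite apparent convergence, enough to fake compaction. The ligand may capture compact conformations and leave extended ones behind. That explanation is tentative, so I need to check the offset here.

First I'll run the fragment alone (apo), matching force field, box, temperature ladder and approximate length. At 300 K, I'll call frames bound when any protein and ligand heavy atoms lie within 6 Å. For the radius of gyration, I'll report ΔRg = Rg(bound) − Rg(apo), adding blocking errors in quadrature. If unbound minus apo rivals unbound minus bound, the latter doesn't demonstrate compaction.

An unchanged mean could still hide more compact helical conformations. I'll compute Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix divided by 0.8 Å. Then I'll map −RT ln P(Rg, Sα) for apo and bound, compare the compact helical populations, and vary both boundaries of that state.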